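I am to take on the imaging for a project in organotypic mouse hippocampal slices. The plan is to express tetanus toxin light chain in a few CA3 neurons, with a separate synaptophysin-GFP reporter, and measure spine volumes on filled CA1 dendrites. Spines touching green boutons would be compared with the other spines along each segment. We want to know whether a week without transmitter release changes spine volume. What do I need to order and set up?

My first concern is what I can say about those other spines. In dissociated rat hippocampal cultures making toxin and reporter as separate proteins, many terminals without intact VAMP2, the toxin's target, have no visible GFP. I can't assume that mouse slices either share or escape that mismatch. If silent inputs ended up in my active group, they would shrink any real volume difference, and a stricter GFP threshold would not remove them.

So I need a second virus carrying only synaptophysin-GFP. I'll give it to sister slices, infect and image both sets at the same ages, and measure only spines clearly touching a green bouton in each. My controls will then contain no toxin and will be selected just as the silenced synapses are.

This is a precaution, and I have no direct comparison showing that it beats using neighbors. It also costs me the pairing within a dendrite, and network activity may differ between slices. With no verification of the neighbors, I accept those costs. I'll order the reporter-only virus before we cut slices.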